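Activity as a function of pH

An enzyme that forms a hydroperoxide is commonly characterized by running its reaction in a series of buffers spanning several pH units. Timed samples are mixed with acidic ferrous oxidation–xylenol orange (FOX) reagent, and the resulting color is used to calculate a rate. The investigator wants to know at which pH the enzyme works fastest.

One standard curve can misplace the optimum, because buffer and pH alter color yield despite excess acid. With 440 mM perchloric acid, cumene hydroperoxide in 100 mM Tris–HCl gives roughly twice as much signal at pH 10 as at pH 8.

Test your own system beforehand. Assay one fresh hydroperoxide concentration, ideally of the enzyme's product, in triplicate in every buffer at every pH. Stay within the linear range and subtract each buffer's blank. Share a curve where signals agree. Where they differ, start by trying separate curves prepared in the corresponding reaction buffers.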